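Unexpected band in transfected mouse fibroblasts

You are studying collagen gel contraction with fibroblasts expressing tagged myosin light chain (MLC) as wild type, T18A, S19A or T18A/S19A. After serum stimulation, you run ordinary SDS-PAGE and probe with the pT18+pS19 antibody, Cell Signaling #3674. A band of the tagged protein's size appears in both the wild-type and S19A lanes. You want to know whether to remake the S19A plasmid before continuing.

**Likely cause.** A correct S19A plasmid is expected to give this band. On immunoblots, #3674 also detects S19A phosphorylated only at T18, a site that Rho-kinase and other kinases can still modify. Expect bands for wild type and S19A, and none for T18A or the double mutant. An ordinary gel runs all phosphorylated forms together, so following the label would assign two phosphates to a protein carrying one.

**What to do.**

1. Prepare stimulated and unstimulated lysates for all four constructs and an empty vector. Use the vector lane to identify endogenous MLC. Do not normalize to that band, because overexpression can suppress it.
2. Probe for total MLC, pS19 and pT18+pS19. The pS19 antibody should detect wild type and T18A only. If it detects tagged S19A, check the plasmid and that antibody.
3. Count phosphates on 10% gels containing 30 μM Phos-tag and 60 μM MnCl2. Soak them for 30 minutes in transfer buffer with 2 mM EDTA, then for 15 minutes without it, and transfer.
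4. Probe parallel blots with all three antibodies. From the bottom, bands carry zero, one and two phosphates. The deciding check is that the S19A signal aligns with the middle band of identically tagged wild type, while the double mutant gives no phospho-specific signal.
5. On the total-MLC Phos-tag blot, divide each form's density by the sum of all three to obtain its fraction.

**Checks that can mislead.** The antibody can look strictly di-phospho-specific in untransfected lysates, probably because native mono-phosphorylated MLC mostly carries pS19. It also barely stains S19A cells by immunofluorescence. Neither observation rules out pT18, so validate each mutant in each assay.

The evidence comes from porcine endothelial cells, so use these steps to confirm it in fibroblasts. The band may be weak if the active kinase phosphorylates T18 poorly.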